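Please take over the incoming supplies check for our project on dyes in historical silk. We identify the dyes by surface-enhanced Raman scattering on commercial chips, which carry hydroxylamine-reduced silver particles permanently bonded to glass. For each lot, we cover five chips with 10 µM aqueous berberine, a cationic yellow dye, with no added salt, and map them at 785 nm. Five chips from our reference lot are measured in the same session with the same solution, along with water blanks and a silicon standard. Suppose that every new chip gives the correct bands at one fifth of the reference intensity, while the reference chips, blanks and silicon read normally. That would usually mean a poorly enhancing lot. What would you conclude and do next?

A fivefold drop on all five chips is well beyond ordinary chip-to-chip scatter, so let's see whether anything other than the lot could explain it. The silicon reads normally, which clears the laser and spectrometer. The reference chips saw the same solution in the same session, which clears the dye concentration. The bands are correct and the blanks are normal, so nothing suggests we are measuring a contaminant.

With hydroxylamine-reduced silver in suspension, I would hesitate over the lack of salt. The signal there depends heavily on aggregation, and a cationic dye can itself aggregate one batch more readily than another, making good particles look poor. But these particles are bonded to glass. Their spacing was set at manufacture, and neither berberine nor salt can draw them together into new hot spots, so that explanation falls away.

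Could the dye be running out? Taking a 50 microlitre drop, we supply half a nanomole, or about three hundred trillion molecules. At roughly a square nanometre each, that would cover three square centimetres, probably more than the silver under the drop. Even if the new chips had extra silver and depleted the solution somewhat, they would be holding at least as much dye, which makes an 80% loss hard to excuse. Diffusion through a millimetre of liquid takes tens of minutes, but that lag applies equally to both lots.

What remains is a difference in the chips themselves. They might have fewer hot spots, a resonance less suited to 785 nm, or a tarnished or altered surface that binds less berberine. This check cannot separate weaker electromagnetic enhancement from poorer adsorption, but we needn't do so to make the decision. Either way, they give much less signal from a relevant dye under our conditions, and historical silk leaves us little sample to spare.

I am confident that the usual reading holds and this is a poorly performing lot. I would fail it, send the supplier the paired maps with a request for replacement, and carry on with the reference lot.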